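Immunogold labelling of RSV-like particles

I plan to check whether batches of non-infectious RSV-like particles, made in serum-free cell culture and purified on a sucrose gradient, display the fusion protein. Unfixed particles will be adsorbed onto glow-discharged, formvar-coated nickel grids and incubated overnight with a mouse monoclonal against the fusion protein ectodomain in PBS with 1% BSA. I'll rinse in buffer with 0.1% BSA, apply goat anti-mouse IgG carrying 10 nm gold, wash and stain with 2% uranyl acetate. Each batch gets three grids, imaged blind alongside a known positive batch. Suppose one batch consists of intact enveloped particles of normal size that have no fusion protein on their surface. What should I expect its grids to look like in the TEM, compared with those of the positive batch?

Let's trace how gold could reach a particle with no fusion protein. The monoclonal has no target, so it should rinse away and leave the secondary nothing specific to bind.

Could the gold conjugate stick directly? To mimic a positive batch, it would have to bind envelopes heavily and in preference to the surrounding film. Our particles have spent the night in 1% BSA, which blocks sticky sites on both. RSV proteins provide no recognised Fc receptor, and serum-free culture leaves little reason for immunoglobulin to be on their surface. We might get an occasional stray bead, but dense decoration is unlikely.

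Could stain look like label? Uranyl acetate precipitates with phosphate, so we should make the last washes water. Any remaining deposits will be irregular and easy to distinguish from uniform 10 nm spheres.

So we should expect intact, normally sized, negatively stained particles that are essentially free of gold, with sparse beads at about the density seen on the nearby film. They may look smoother, although other surface proteins could still give a fringe. The positive batch should show similar particles with multiple beads on their surfaces and around their edges, making the two readily distinguishable.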